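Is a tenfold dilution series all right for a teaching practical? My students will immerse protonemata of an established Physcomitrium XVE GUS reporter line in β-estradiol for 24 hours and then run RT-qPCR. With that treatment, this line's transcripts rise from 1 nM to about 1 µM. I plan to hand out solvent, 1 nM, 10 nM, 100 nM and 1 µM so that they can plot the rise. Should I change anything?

A curve like this arises because estradiol activates XVE, which drives transcription from the LexA operator, and more inducer gives more transcript until the response saturates. Your dilutions need to span the range over which your particular line responds under your particular schedule.

Tenfold steps from 1 nM can cause trouble when you grow a knockout continuously on inducer and want to see degrees of rescue. Development can then pass through several states below 1 nM, some only a doubling apart, and you would need closely spaced low doses scored by phenotype.

Your class, however, will measure a reporter already known to climb between 1 nM and about 1 µM after the very immersion you plan to use. Four concentrations cover that climb, and there are no developmental thresholds to fall between them.

Keep the solvent concentration equal in all tubes, harvest everything at 24 hours, normalize to a stable reference gene and plot expression against log dose, showing the solvent control separately. Hand out the series as you designed it.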